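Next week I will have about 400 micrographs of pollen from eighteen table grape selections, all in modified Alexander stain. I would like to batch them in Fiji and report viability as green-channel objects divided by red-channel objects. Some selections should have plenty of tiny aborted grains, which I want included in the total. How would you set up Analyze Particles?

Give each channel its own minimum area. Small fuchsin-stained blobs can register in green but not red, and any that get counted inflate viability. Measure your grains, then set red low enough to keep aborted ones and green just below the smallest viable one. Run a few images per selection, including the most blob-rich, with equal minima and then with green raised. Inspect what disappears and compare both runs with hand counts within each selection. Keep the raised value if agreement improves without losing viable grains, lower it if they vanish, and hand-count samples where blobs still pass.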